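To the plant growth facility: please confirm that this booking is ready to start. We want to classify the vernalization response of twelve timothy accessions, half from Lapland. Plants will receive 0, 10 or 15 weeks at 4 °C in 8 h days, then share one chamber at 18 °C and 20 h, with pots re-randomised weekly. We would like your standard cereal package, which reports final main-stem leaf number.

Uneven light across the chamber shouldn't bias the comparison, given your weekly re-randomisation.

We would hold the booking over the package, though. It infers a developmental switch from a count, using a relationship established in other plants. Wherever something else can restrict the count, switched and unswitched individuals can give the same number, and the report will understate the treatment's effect.

For you, the switch is flowering and the count is leaves. Timothy that never heads can still end up with few of them. The reason is uncertain, but may be stalling or growth moving into side tillers. We could send you accurate counts that led you to call most of your panel unresponsive.

In timothy, leaf number frequently stays level even where cold brings heading forward by about a month or makes it possible at all. We suggest replacing the package with about 100 days of heading records, listing every plant that fails to head. We would also score main and side tillers as vegetative, elongating or generative. Unchilled northern plants often extend stems without flowering, so we would dissect uncertain apices.

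Please also change the chamber to 16 h. Northern accessions that require cold at that daylength can head without it at 20 h, so your present setting could conceal the requirement even with better scoring. Book 20 h only as an additional treatment, and give the photoperiod beside each classification.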